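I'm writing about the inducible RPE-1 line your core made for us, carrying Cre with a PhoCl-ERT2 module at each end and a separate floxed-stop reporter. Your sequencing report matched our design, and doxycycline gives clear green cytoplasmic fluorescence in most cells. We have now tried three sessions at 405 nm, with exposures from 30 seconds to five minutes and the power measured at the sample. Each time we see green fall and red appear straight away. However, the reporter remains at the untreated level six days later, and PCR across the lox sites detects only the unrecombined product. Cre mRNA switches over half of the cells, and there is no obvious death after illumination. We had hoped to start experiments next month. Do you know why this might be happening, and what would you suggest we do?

The likeliest explanation is that caging both ends releases too little Cre. Red fluorescence shows that PhoCl has been cleaved, but the fragments must then separate, which is slower and incomplete. Your Cre needs this at both ends, since one remaining ERT2 can keep it in the cytoplasm. Alternatively, there is too little fusion protein, or the Cre is inactive in this context. Your mRNA control clears the reporter.

Given your deadline, I would start a replacement now: Cre-PhoCl-ERT2-ERT2, using full-length Cre with a free N-terminus and about seven glycine-serine residues between the ERT2s. One cleavage then removes both anchors. Expect some dark leak, so sort low expressers before adding the reporter, titrate a 24-hour doxycycline pulse from 2 to 10 nM, wash out and illuminate promptly. It may need retuning in RPE-1, so compare with doxycycline alone at day six.

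Meanwhile, give your current cells doxycycline and 1 µM 4-hydroxytamoxifen for 48 hours without illumination, alongside doxycycline alone, and read the reporter at day five or six. Switching would show that the Cre works and release is the problem. Also run an anti-Cre western before and a few hours after illumination. Cleavage at both ends gives a band near 40 kDa plus residual PhoCl, up to roughly 70 kDa, although a denaturing gel cannot demonstrate separation.

If tamoxifen works, try 48 hours of induction, then three to five exposures about 30 minutes apart, keeping doxycycline on. If tamoxifen fails, sort the brightest green cells and retest.

Other replacements are the better-dissociating PhoCl2c or a blue-light split Cre such as PA-Cre, tested transiently first. If you don't need spatial control, tamoxifen or Cre mRNA could get you started next month.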